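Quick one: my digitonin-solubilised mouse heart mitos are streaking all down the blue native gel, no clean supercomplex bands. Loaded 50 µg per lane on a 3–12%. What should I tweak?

My first tweak would be the digitonin to protein ratio, followed by a harder clearing spin. Your gradient and 50 µg load are reasonable. In order of likelihood:

1. Solubilisation is incomplete. Start at 6 g/g, which is 300 µg digitonin per 50 µg protein in 20 µl, for 20 minutes on ice. If the stock is cloudy, dissolve it at 95°C and cool it first.
2. Insoluble material is reaching the well. Spin at 20,000 g for 30 minutes at 4°C and leave a few microlitres above the pellet.
3. The salt or dye is wrong. Remove all isolation buffer, especially if it contains KCl, and add Coomassie G-250 after the spin at a quarter of the detergent mass.
4. The sample is damaged or overheating. Use fresh or once-thawed mitochondria with protease inhibitors and run cold, starting at 100 V. Swap to light blue cathode buffer a third of the way down.

To separate these on one gel, run 4, 6 and 8 g/g digitonin beside 2 g/g dodecyl maltoside, which should give sharp individual complexes. If only that lane is clean, replace the digitonin. If everything streaks, try fresh buffers and a new gel, then a new prep.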